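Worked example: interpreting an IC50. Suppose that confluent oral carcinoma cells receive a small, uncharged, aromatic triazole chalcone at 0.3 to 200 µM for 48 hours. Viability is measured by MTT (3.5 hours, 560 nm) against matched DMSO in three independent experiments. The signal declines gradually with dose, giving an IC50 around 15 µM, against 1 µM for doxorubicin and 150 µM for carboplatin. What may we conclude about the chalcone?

Your IC50 is the concentration that halves MTT reduction relative to DMSO, so the first question is what caused that loss. One possibility is that the compound acts like a detergent and simply ruptures membranes. To explain your result, it would have to do so at around 15 µM. Surfactants that lyse cells at such concentrations generally have a substantial hydrophobic tail joined to a charged or strongly polar head, which a small, uncharged, fairly rigid aromatic chalcone lacks. Lysis also tends to appear abruptly above a threshold, whereas your signal declines gradually. Precipitation or nonspecific damage might contribute near 200 µM, but detergent action is an unlikely explanation for the midpoint.

The other consideration is that MTT reports reducing activity, which depends on both cell number and metabolism. Chalcones can react with cellular thiols and disturb mitochondria, so the signal could fall somewhat before cells die. Confluent cultures leave less room for growth inhibition alone to halve the signal, and after 48 hours, real cell injury or loss is the likeliest explanation. This limits what you can say about the mode of action without undermining the comparison under these conditions.

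You can conclude that the chalcone has moderate in vitro cytotoxic activity against this oral carcinoma line, as measured by MTT, with an IC50 of about 15 µM at 48 hours. In this assay it is about ten times more potent than carboplatin and fifteen times less potent than doxorubicin. That makes it a reasonable hit to follow up. The data do not yet establish a mechanism, selectivity for cancer cells or efficacy in an animal, and the most useful next comparison would be with normal oral cells.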